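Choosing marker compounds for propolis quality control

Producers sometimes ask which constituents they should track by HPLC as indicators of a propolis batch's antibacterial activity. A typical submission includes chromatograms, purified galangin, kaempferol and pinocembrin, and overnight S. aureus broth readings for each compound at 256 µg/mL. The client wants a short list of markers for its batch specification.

1. Postpone excluding any constituent. Some flavonols permit growth at two to four times their MIC, so failure at 256 µg/mL could eliminate the most potent candidate. It does not establish "MIC > 256."
2. Retest each in twofold steps over 8–512 µg/mL at constant solvent, and examine every well. A window may be only one dilution wide. The upper end matters too, because pinocembrin and some flavonols need high doses and show no reversal.
3. Subtract a cell-free compound blank at each dose, since color and precipitate can resemble growth.
4. Retain anything giving at least 50% inhibition relative to the solvent control at any dose. Averaging doses would conceal narrow activity.
5. Confirm MICs with a repeat series, following reversals hourly for 24 hours. Evidence for windows is limited and laboratories disagree, so verify them in the client's test strain.
6. Choose markers from the confirmed inhibitors, and state any higher concentrations that allowed growth. The client should not assume that more marker always means more inhibition.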